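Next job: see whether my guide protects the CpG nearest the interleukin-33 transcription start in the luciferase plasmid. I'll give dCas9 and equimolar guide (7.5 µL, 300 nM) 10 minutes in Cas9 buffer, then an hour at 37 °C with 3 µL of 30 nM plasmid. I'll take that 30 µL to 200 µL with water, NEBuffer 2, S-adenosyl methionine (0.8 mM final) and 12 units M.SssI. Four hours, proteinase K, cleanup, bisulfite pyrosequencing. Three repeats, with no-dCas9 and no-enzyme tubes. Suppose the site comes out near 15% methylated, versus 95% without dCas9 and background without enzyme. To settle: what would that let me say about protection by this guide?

Let's follow one plasmid through the tubes. We start with 2.25 pmol of dCas9 and guide against 0.09 pmol of plasmid, so it meets about 25 complexes and has an hour for one to find the target. Then we dilute to about 11 nM complex and 0.45 nM plasmid, and it spends four hours with M.SssI. Could dCas9 fall off during that wait? On a matched target it typically stays bound for hours, and dilution doesn't speed its departure. Any lapse would leave a permanent methyl mark, so it would make us underestimate protection. Proteinase K then removes both proteins, leaving the record intact.

Now let's be the methyltransferase. Could the protein, RNA or carried-over buffer slow us everywhere? With simple first-order kinetics, going from 95% to 15% takes roughly an eighteenfold loss of activity, and more if the control finished early. It probably did, because 12 units is a large excess for a few hundred nanograms of DNA, and methyl donor is plentiful. The Cas9 buffer is diluted nearly sevenfold, and the no-dCas9 tube shares that buffer and the pre-incubation. That leaves about 11 nM of mostly guide-loaded dCas9, which samples other DNA only briefly, plus a little free RNA. Neither is likely to suppress the enzyme that strongly, whereas a complex parked over the CpG readily would.

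So we can say that dCas9 with this guide strongly protects this CpG in vitro, cutting methylation by 80 percentage points, or about 84%, most likely by blocking access. The remaining 15%, less background, probably reflects plasmids that were unbound or temporarily exposed. We haven't measured how far the protection extends or whether it holds in cells. To claim that it is confined to the target and depends on the guide sequence, we'd also read a distant CpG and run a non-targeting guide.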